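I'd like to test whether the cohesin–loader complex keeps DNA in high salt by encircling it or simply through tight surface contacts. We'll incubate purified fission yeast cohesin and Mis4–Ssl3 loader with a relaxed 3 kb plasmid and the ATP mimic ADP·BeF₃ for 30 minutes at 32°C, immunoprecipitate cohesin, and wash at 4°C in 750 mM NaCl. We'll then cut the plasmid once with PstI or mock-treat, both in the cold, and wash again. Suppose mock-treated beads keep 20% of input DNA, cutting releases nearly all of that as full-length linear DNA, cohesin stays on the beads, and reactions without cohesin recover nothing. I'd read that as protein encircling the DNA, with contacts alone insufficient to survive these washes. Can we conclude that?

The argument rests on whether one cut could release DNA held purely by surface contacts. Cutting leaves essentially the same sequence and backbone available for binding. It could weaken binding that depends on supercoiling, but the plasmid is already relaxed, and a 3 kb circle is about twenty persistence lengths around, so it has little bending strain to lose. PstI might compete for contacts at its own site, but a single short site cannot plausibly account for nearly complete release.

The digestion step could instead damage the DNA or dislodge the protein. Recovery of full-length linear DNA excludes substantial degradation, and cohesin remains on the beads. Loss of loader or ADP·BeF₃ through buffer exposure would affect the mock equally, yet the mock retains its DNA. Trapping of circles by the beads themselves is excluded by the reactions without cohesin.

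A more specific concern is that ADP·BeF₃ can stabilise a state in which the loader and engaged ATPase heads grip DNA tightly. If that grip alone survived the washes, however, it would also hold the linear molecule. Release once ends are available indicates that DNA can slide out but cannot escape sideways, which is what encirclement means. Retention of only 20% of input limits the conclusion to that salt-resistant population without weakening the comparison.

The enclosure might be the main cohesin ring, a smaller compartment, or a channel formed with the loader, so the experiment would not establish that normal loading is complete. The proposed reading claims only that protein encircles DNA, and it holds in each case.

Given those results, the conclusion is justified: the retained DNA is encircled by protein, and contacts alone are insufficient to survive these washes. The experiment should proceed as planned.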